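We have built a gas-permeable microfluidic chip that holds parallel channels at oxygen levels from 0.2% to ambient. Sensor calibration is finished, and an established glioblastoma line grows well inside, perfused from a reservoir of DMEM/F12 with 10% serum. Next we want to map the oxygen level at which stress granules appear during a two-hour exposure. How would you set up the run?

Change what is in the reservoir first. DMEM/F12 delivers approximately 0.5 mM sodium pyruvate, which can inhibit hypoxia-induced granules, and perfusion continually replenishes it. Even your lowest-oxygen channel could look blank. Degassing the feed would leave that ingredient untouched.

Use high-glucose DMEM formulated without pyruvate, with glutamine and your usual serum. Wash the old medium out of the tubing and every channel, including the ambient control, then perfuse for about an hour before starting the gases. After the two-hour exposure, introduce fixative while the gases are still running, as granules can vanish after 15–30 minutes of restored oxygen. Stain for TIAR and G3BP2, and plot the percentage of cells with shared cytoplasmic foci against measured oxygen, using at least 100 cells per level on each of three chips.

Pyruvate sensitivity has had little testing across lines. Run companion chips with your original feed and with the new feed plus 1 mM pyruvate, and state the pyruvate concentration beside any oxygen threshold you report.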